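Does changing part of a recognition site make it unrecognisable? The enzyme Eco72I scarcely cuts its DNA target when both strands are methylated. With just one methylated, an overnight digest can still cut about half, and the reason is unknown.

Similarly, stripping phosphate contacts from an RNA polymerase site for the bacterial messenger ppGpp only mildly impairs survival after DNA damage, possibly because the messenger still binds. Disrupting guanine recognition does much more. Each partial alteration leaves considerable function.

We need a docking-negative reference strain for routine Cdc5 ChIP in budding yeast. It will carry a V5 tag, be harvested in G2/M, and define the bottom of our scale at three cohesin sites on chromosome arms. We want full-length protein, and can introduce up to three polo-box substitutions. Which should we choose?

Here too, a few changes must imitate total absence, and leftover function would raise the baseline. The obvious choice, the phosphate-pincer mutant H641A/K643M, corresponds to the singly methylated site or the polymerase with its guanine pocket intact. It spares the peptide-binding cleft and gives about 50–70% of wild-type signal, so most real docking could be scored as background. The reference must have an altered cleft.

1. Make W517F/V518A/L530A under the native promoter. W517F/H641A/K643M also nearly eliminates recruitment.
2. Maintain growth with a repressible wild-type copy.
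3. Repress for about 30 minutes in G1, then release into G2/M arrest, still repressing.
4. Accept the strain once its protein level matches wild type and its arm signal approaches an untagged control's.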